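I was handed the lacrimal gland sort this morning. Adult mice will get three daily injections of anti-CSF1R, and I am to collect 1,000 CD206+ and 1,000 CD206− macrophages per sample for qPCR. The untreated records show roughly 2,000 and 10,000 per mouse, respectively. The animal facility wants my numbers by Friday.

Each sorted yield comes from cells that survive treatment and then emerge from digestion. Survival can differ between subsets even when both need CSF1R developmentally. In submandibular glands, CD206+ sparing varies between labs, so I certainly cannot assume it here.

I'll provisionally retain a tenth of each population. Dividing 1,500 cells, which includes a 1.5-fold margin, by yields of 200 and 1,000 means eight mice and two. I'll request eight per sample, then finalize after counting both subsets per gland in a treated-versus-isotype pilot and checking stained sections.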